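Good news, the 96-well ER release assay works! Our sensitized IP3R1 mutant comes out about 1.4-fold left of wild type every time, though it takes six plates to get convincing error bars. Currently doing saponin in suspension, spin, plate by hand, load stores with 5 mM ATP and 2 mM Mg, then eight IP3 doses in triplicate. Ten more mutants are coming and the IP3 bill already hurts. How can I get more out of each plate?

I'd cut well-to-well noise first, then trade replicates for better placed doses. A 1.4-fold shift is only 0.15 log units, and uneven plating of fragile permeabilized cells could easily blur it.

1. Plate intact cells from a frequently mixed reservoir onto poly-lysine, then permeabilize in the wells. Compare this once against your current method. If they detach, stay in suspension and use an electronic multichannel.

2. Normalize each well to its own loaded signal and a final ionomycin addition, and keep loading times equal.

3. Your buffer leaves about 3 mM free ATP, which saturates IP3R1 and can hide weakened calcium inhibition. Lowering it may widen the shift, depending on the mutation, so before screening, compare it with 1.5 mM ATP and 2 mM Mg (roughly 150 µM free ATP). Match free calcium and check that stores still load.

4. Run duplicates of vehicle, a saturating dose and four doses at twofold spacing around the EC50. That fits eight lines per plate instead of four. Give each new mutant one broad range-finding curve first.

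5. Trim the top dose, which uses most of your IP3. About 30 times the EC50 is usually enough. Half-area plates roughly halve consumption again if your reader can inject into them.

6. Include wild type on every plate, rotate positions and analyze within-plate differences in log EC50, with independent days as n.

Try that paired analysis on your existing six plates first, since you may already need fewer. Check each mutant's expression too, because more receptor alone can shift the curve left.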